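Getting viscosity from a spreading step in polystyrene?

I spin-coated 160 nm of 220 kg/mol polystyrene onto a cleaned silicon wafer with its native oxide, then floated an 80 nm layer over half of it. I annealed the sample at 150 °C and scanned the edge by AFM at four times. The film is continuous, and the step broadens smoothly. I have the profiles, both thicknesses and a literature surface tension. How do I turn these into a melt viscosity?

Best answer: Fit your profiles with the ordinary no-slip thin-film equation:

∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³]

Solve it numerically, starting from your measured step, and vary only v, which is surface tension divided by viscosity. Divide the surface tension at 150 °C by the fitted v to get your answer. Check that the four profiles collapse against x/t^(1/4), leaving out any early transient.

This fit does go wrong on smooth, low-energy coatings such as amorphous fluoropolymer. There, polystyrene above roughly 100 kg/mol slides along the substrate with a slip length b of about 300–350 nm, even in slow levelling. The flow speeds up by about 1 + 3b/h₀, where h₀ is the base thickness plus half the step height. With your h₀ of 200 nm, the apparent viscosity would be about six times too low.

Your film, however, sits directly on bare silicon, which is the standard no-slip reference for polystyrene levelling. You need neither a slip correction nor a second substrate, so report the viscosity as fitted.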